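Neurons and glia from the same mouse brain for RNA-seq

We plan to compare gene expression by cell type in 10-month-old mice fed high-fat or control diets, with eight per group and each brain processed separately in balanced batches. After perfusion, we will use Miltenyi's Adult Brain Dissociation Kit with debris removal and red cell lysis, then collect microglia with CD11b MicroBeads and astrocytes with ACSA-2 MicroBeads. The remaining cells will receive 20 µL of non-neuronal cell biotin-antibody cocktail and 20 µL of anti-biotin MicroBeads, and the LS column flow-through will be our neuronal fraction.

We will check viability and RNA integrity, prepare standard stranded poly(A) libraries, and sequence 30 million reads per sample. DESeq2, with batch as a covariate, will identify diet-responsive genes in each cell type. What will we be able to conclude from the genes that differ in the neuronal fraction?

Your microglia and astrocytes are selected for a marker they carry, but your neurons are simply whatever fails to stick to the column. That works well when the suspension is rich in intact neurons, as it is from newborn brain. At 10 months, neurons have long processes woven through myelinated tissue, and dissociation tears these off. Many of the cells die, and the survivors are likely to be a small, unrepresentative set.

The flow-through also collects anything the cocktail misses, potentially including oligodendrocytes, vascular and ependymal cells, and fragments carrying RNA, though purity and neuronal yield differ between laboratories, with some obtaining quite clean fractions. When neurons are scarce, even efficient depletion can leave these supplying much of the library. Perfusion and lysis make red cells a minor concern, and debris removal should clear most myelin, but neither restores lost neurons. Nor would raising the 20 µL reagent volumes.

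Your checks would not reveal this, since a live glial cell passes both viability and RNA integrity tests. Eight separately processed mice per group and balanced batches deal well with replication and processing day, but diet itself may change what reaches the tube. If high-fat feeding alters gliosis, myelin or neuronal fragility, the mixture will shift consistently between groups, and DESeq2 will report that as differential expression. A contaminant rising from 5 to 10 percent of the RNA makes its specific genes look doubled without any cell changing its expression. Inspecting markers afterward could expose the problem, but would not reliably undo it.

So as designed, you could conclude that those genes differ with diet in the cells and material left after depletion. You could not conclude that neurons regulate them. I am confident of that limit, although I cannot predict how impure your fraction will be.

I would keep the bead isolation of microglia and astrocytes for one hemisphere, and freeze the other for sorting NeuN-positive nuclei. Nuclei survive extraction far more evenly than whole adult neurons, and you would still get all three cell types from each mouse. Use a low-input library method suited to nuclear RNA, with intronic reads counted, and test diet within each cell type, since nuclear and whole-cell expression levels are not directly comparable.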